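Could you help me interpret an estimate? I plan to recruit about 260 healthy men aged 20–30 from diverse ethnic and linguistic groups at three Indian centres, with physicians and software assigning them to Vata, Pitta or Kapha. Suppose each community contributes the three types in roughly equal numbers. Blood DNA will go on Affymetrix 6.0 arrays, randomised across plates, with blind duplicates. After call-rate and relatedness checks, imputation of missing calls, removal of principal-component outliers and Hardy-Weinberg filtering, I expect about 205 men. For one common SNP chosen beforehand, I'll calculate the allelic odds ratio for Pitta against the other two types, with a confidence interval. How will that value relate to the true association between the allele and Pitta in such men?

The comparison is fair if Pitta men differ systematically from the others only in constitution. Ancestry is the obvious alternative, since allele frequencies vary among Indian communities and removing outliers leaves much of that structure intact. Confounding, however, also requires the proportion of Pitta men to vary with ancestry. Each community contributes the types about equally, so its allele frequency enters both sides with the same weight and cancels. Exclusions or finer structure would have to track both type and this particular allele strongly to rival the sampling error, which is unlikely.

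Genotyping error cancels less perfectly, because even errors unrelated to type pull an odds ratio towards one. With randomised plates, duplicate checks and only occasional imputed calls at a common SNP, that shrinkage should be slight. Choosing the SNP beforehand also avoids the inflation that comes from selecting a top hit.

The odds ratio should therefore be an approximately unbiased but imprecise estimate of the true association with Pitta as assigned by this procedure. With about 68 Pitta men, 137 others and an allele frequency of 0.3, the standard error of its logarithm is roughly 0.23. The 95% interval will run from about the estimate divided by 1.6 to the estimate multiplied by 1.6.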